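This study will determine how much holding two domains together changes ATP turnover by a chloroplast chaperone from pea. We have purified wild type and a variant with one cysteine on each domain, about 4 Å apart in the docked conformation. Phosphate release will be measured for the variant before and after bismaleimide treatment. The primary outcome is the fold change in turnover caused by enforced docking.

The usual baseline is untreated variant in 10 mM DTT, but its cysteines may already have formed a disulfide that enforces docking and withstands that buffer. We will therefore assume it is locked until shown otherwise. With additive activities and equivalent locks, a half-locked baseline would limit any apparent activation to twofold.

We will prepare the reference by reducing, desalting and immediately crosslinking. Reference, untreated variant and wild type will then be assayed at 0, 10, 25, 50, 100 and 150 mM fresh DTT. Because the chemical bridge resists DTT, a change restricted to untreated variant will suggest disulfide opening, whereas shared losses will suggest general inhibition.

The primary outcome will use the lowest concentration and incubation time at which the activity ratio has shifted to a plateau, with DTT maintained in both reactions. If phosphate detection cannot tolerate this, a single-cysteine variant will supply the baseline.

More than 50 mM may be needed. Since that expectation comes from one helicase, we will confirm the redox state by mass spectrometry after acid quenching and denaturing alkylation.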